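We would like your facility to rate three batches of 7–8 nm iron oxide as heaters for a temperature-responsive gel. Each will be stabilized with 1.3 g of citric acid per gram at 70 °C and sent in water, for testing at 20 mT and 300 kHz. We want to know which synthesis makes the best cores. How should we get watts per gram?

Heating depends strongly on the applied field, but your common setting makes that fair to all three.

The open issue is the mass, because an assay that pools active and inactive material overestimates the active part. Cell biologists meet this when they attribute all acidification to glycolysis, although some appears without sugar, probably from measurement error or another acid source.

Your warm citric acid step can turn about half the iron into dissolved complexes and ultrasmall particles, which iron assays count but which give almost no heat. Ratings would come out low, and uneven etching could reorder the batches.

Please book magnetometry on each final fluid. We will freeze a known volume, measure to 5 T, remove the diamagnetic background and extrapolate the high-field line to zero field. That spontaneous moment, divided by the specific magnetization of that batch's bare cores at their final size (often about 50 A·m²/kg, but dependent on synthesis), gives the magnetic oxide mass. We will normalize heating to this mass, scaled for volume, and cross-check against total iron.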